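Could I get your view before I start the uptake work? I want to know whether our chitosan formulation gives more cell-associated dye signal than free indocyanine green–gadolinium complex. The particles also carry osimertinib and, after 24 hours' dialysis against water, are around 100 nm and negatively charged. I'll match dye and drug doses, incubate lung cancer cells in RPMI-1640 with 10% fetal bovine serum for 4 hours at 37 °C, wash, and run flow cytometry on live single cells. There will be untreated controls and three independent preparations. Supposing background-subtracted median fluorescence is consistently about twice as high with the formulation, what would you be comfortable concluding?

The measurement is dye fluorescence remaining with live, washed cells, which closely matches the question being asked. Gating on single cells excludes most free particles and clumps, while untreated controls account for autofluorescence. Osimertinib is dose-matched and should contribute essentially nothing in the near-infrared channel used for indocyanine green.

One possible complication is that the dye's brightness depends on its surroundings. Close packing in particles can quench it, whereas protein binding or protection from degradation can increase its signal. These effects could be large enough that twice the fluorescence does not mean twice the dye. However, the free complex also encounters albumin in 10% serum, and packing would tend to understate delivery by the particles. This limits conversion to an amount of dye without undermining the signal comparison.

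Particles might also remain on the cell surface after washing. Their negative charge and the presence of serum make the strong sticking typical of cationic chitosan less likely, although some binding is plausible. Even a large surface contribution would still count as cell-associated, so it would matter only for a claim about internalisation.

A consistent result across three preparations would therefore support the conclusion that the formulation gives about twice the cell-associated dye fluorescence of the free complex, at matched doses after 4 hours in serum-containing medium. That is consistent with improved cellular delivery, and the experiment can go ahead as planned. A further claim of doubled internalised dye or osimertinib would require localisation and direct quantification.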